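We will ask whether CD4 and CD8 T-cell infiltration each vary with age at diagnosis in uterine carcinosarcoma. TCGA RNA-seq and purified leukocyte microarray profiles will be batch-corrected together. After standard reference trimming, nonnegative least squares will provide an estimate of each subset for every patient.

Standard trimming leaves these estimates anticorrelated in this cancer, likely because exceptionally abundant tumor transcripts redistribute signal between similar references. We will therefore first calculate their Pearson correlation across patients. A value of -0.3 or less will trigger removal of each tumor's most expressed remaining signature gene from the entire dataset, references included. Refitting and removal will continue until the value exceeds -0.3.

The procedure is usable, although not shown to increase accuracy. We will publish the excluded genes and the initial and final correlations, treating the latter solely as a stopping point and never as validation.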